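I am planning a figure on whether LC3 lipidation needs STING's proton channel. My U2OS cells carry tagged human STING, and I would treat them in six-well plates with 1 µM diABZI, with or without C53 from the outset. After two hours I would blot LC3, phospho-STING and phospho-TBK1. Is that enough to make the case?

Dosing both at once and trusting the phosphorylation bands hides a problem: STING fails to reach the Golgi, while those bands can persist. Lost lipidation then cannot single out the channel.

Give diABZI a 60-minute head start, add C53, and harvest at your two-hour mark. Lipidation is still blocked on this schedule. Not every lab sees the transport failure, so image STING against GM130 under both schedules at your dose. Claim support for channel dependence only where STING arrives at the Golgi and moves on.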